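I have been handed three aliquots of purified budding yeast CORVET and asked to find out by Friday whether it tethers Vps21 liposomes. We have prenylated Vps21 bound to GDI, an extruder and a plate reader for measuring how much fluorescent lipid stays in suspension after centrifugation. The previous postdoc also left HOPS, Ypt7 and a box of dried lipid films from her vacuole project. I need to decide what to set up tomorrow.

Those films would save me a morning, but a standard vacuole mix has only 1–2 mol% PI3P. HOPS tolerates many compositions. CORVET needs around 10 mol% to tether efficiently, so I could spend all three aliquots and wrongly report a dead preparation.

I will make new films. It is tempting to put plenty of PI3P into dilinoleoyl PC/PE and leave it there, but that mixture fails too. Something else in the full recipe matters, and its identity is unknown. Our palmitoyl-oleoyl stocks are also unsuitable, possibly because they pack too tightly. Only the PC share should shrink.

My mixture, in mol%, will be 10 long-chain PI3P, 37.6 dilinoleoyl PC, 18 dilinoleoyl PE, 18 soy PI, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. I must check today that we have enough PI3P.

After extruding to 100 nm, I will supply one Vps21 per 1,000 lipids from the GDI complex. Loading takes 30 minutes at 30 °C in 1 mM GTP and 20 mM EDTA, and ends with the addition of 25 mM magnesium chloride. Next, 0.17 mM lipid gets 100 nM CORVET for 10 minutes at 27 °C. I will read the fluorescence, centrifuge at 2,500 × g for 5 minutes and read the supernatant. One minus the ratio of the second reading to the first gives the tethered fraction, which I will compare with buffer-only and Rab-free tubes.

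Her HOPS and Ypt7 can show that my handling is sound, although they cannot tell me whether CORVET accepts these membranes.

The support for exactly 10 mol% is thin, so I will not call it an optimum. If material remains, I will run a PI3P series reaching at least that level, keeping PC plus PI3P at 47.6 mol%.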